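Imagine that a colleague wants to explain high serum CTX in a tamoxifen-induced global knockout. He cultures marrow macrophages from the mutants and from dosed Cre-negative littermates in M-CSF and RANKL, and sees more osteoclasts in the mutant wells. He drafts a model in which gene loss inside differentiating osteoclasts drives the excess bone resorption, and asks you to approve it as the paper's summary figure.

The figure assigns the gene a site of action that these cultures cannot establish. The extra osteoclasts might reflect conditioning in the mouse or a function in earlier progenitors.

Ask him to culture macrophages from undosed floxed animals, induce deletion with 4-hydroxytamoxifen, confirm it, and repeat the assay with vehicle and treated Cre-negative controls. If the increase recurs, the intrinsic step in his model is supported. Meanwhile, he should leave the site of action unassigned and state that high CTX accompanies increased osteoclast-forming capacity of the marrow.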